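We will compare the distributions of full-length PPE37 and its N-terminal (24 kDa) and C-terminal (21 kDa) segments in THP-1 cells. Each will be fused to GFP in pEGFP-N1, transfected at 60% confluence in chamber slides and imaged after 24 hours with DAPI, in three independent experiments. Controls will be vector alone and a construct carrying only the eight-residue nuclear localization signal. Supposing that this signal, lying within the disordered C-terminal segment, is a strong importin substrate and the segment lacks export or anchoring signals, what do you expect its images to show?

Consider what the fusion experiences after it leaves the ribosome. It is about 48 kDa, comprising your 21 kDa segment and 27 kDa of GFP, and its signal sits in a disordered chain where importins can readily reach it. Within minutes it can be carried through a pore and released by RanGTP. By 24 hours, most molecules old enough to fluoresce will have had ample time to enter.

Once inside, it is small enough to leak back out slowly, so you might wonder whether it stays concentrated. Leakage would have to rival import to flatten the distribution. With a strong signal and no export or anchoring sequence, escaped molecules should be recaptured much faster than they leave. Even the smaller, leakier signal-only control should show nuclear enrichment.

The disordered segment could also be clipped, releasing GFP that spreads through both compartments. Cleaved material would have to make up much of the fluorescence to conceal the enrichment, and nothing here suggests that. An anti-GFP blot would be useful if the images prove unexpectedly diffuse.

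Meanwhile, the THP-1 cell is responding to transfection reagent and cytoplasmic DNA, and some cells will die, losing their Ran gradient and nuclear barrier. This is more likely to reduce the number of usable cells than to alter the pattern in healthy ones. Score attached cells with intact nuclei, and fix promptly after washing so that import does not run down beforehand.

I expect predominantly nuclear green fluorescence overlapping DAPI, with faint cytoplasm. It should resemble the signal-only control, possibly with sharper nuclear enrichment because the larger fusion leaks less. Vector-only GFP should fill both nucleus and cytoplasm, giving a clearly lower nuclear-to-cytoplasmic ratio.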